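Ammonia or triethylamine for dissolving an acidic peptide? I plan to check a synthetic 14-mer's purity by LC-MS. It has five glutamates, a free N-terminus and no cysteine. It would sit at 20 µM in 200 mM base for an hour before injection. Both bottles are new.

Best answer: Disulfide formation is the usual worry in base, but you have no cysteine.

Look instead at the large excess of something trusted to do just one job. Whatever else it can do happens before measurement, so its products seem to belong to the sample. Proteins made in cell lysate, for instance, can pick up phosphates from the lysate's enzymes before their assay begins. Here the base could create an impurity, and you might reject a good batch.

Use ammonia. Even new or distilled triethylamine can contain acetaldehyde, which condenses with peptide N-termini and adds 26.016 Da. Trimethylamine and tripropylamine likewise give +12 and +40. The yield at your concentration may be small, but so are the impurities you're counting. If you must use triethylamine, mix in n-propylamine at 7–9 mol% of it and wait 20 minutes at room temperature before adding peptide.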